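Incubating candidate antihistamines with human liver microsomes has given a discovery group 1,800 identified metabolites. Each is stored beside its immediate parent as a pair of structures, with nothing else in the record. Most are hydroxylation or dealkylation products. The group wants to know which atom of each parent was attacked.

Consider how a hydroxylation record arises. The enzyme takes oxygen from O₂, but the analyst records only parent and product. One product atom therefore has no source in the record.

A correct alignment must leave that atom unmatched. If a mapper instead assigns an existing carbonyl oxygen to the new hydroxyl, it implies bond changes at the untouched carbonyl, which becomes a false site. This probably explains why RXNMapper gives roughly three times as many partly correct labels on such pairs as maximum common substructure (MCS) alignment, which leaves the extra atom over.

The procedure follows from this. Standardise charges and tautomers, then align by MCS. For additions, label the atom gaining a neighbour. For losses, label the departing carbon, or the retained neighbour of a departing heteroatom. Hydrolyses and complex changes need their own rules. Include symmetry equivalents.

False sites can accompany true ones, so score exact, partial and neighbour-only matches separately against hand labels. That also tests the ranking, whose evidence is narrow. Learned mapping itself is not the fault, since LocalMapper performs about like MCS.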